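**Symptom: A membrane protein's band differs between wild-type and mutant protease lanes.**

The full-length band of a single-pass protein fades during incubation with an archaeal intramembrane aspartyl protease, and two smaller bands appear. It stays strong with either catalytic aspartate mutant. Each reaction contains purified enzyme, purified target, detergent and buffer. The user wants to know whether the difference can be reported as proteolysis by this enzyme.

An aspartate mutation can remove binding as well as catalysis. That causes trouble in cells, where an enzyme may raise an uncut partner's level by shielding it from degradation. Separating those functions calls for binding measurements and an inactive mutant that retains both aspartates, such as a PAL-motif mutant.

These reactions, however, contain only purified components. There is no cellular disposal machinery to shield the target from, and the fragments show cutting directly. The ordinary comparison with aspartate mutants is appropriate.

**Action:** Prepare wild-type and mutant enzymes identically and use equal amounts. Run a time course beside a reaction without enzyme. Load the whole reaction mixture so that precipitation cannot masquerade as loss. Confirm that the fragments come from the target, by immunoblotting or mass spectrometry, and that they grow as the parent band fades.

If fragments form only with wild type, report proteolysis by this enzyme. Their absence from matched mutant preparations argues against a contaminating protease. This conclusion needs neither a PAL mutant nor a binding assay.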